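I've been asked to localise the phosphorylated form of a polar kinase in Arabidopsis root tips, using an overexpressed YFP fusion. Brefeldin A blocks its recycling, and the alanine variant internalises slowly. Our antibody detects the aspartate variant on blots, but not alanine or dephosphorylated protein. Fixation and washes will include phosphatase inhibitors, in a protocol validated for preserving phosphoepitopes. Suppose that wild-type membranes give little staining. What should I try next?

Losing phosphate during processing is the first thought, but the validated fixation and inhibitors cover that.

What I am really doing is taking a snapshot of a passing state. When a mark accompanies exit from a compartment and is quickly removed, few molecules carry it at any instant, and those need not be where the rest gather. The alanine variant's reluctance to leave suggests that my phosphorylated kinase is probably inside the cell. If I just kept raising the antibody concentration, I could end up abandoning a good reagent over a membrane with little to detect.

So I'll try the aspartate line next. Its epitope is beyond the reach of phosphatases, so it can stain where wild type doesn't. Membrane signal there would demonstrate detection, though not phosphorylation.

I'll also try trapping wild type with 10 µM brefeldin A for 30 minutes, keeping untreated roots for comparison. The alanine line and a knockout lacking the kinase and its epitope-sharing relatives get the same treatment. Since the drug could itself induce phosphorylation, I won't claim that phosphorylation drives release. I'll score surface and interior separately, looking for new internal staining that coincides with YFP in wild type alone.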